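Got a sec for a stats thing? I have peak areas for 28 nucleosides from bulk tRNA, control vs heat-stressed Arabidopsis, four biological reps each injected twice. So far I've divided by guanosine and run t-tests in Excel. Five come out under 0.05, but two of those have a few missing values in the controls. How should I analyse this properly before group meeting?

I'd run Welch's t-tests on log2 ratios with false discovery correction, all doable in Excel.

- Check the missing peaks in the chromatograms and reintegrate where possible. Never enter zeros. If they're below detection, report those two as "detected in x of 4" without p-values.
- Divide by guanosine within each injection, average the duplicates (or use the one valid injection), then take log2. Your n is four, since counting injections inflates significance.
- Check that guanosine is steady relative to C and U.
- Use T.TEST(control,heat,2,3), then apply Benjamini-Hochberg. Rank the p-values from smallest, find the last at or below 0.05 × rank/number of tests, and accept everything up to it.

Show fold changes with all four replicates plotted, and call any hits that fail correction candidates.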